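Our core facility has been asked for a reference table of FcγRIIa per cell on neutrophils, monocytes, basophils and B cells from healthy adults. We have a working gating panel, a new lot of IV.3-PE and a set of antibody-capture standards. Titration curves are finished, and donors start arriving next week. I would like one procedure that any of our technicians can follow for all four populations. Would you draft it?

Make unlabeled aglycosylated 2B6 a standard ingredient of every FcγRIIa tube. The IV.3 dose needed for counting also labels FcγRIIb. Your neutrophil and monocyte entries should hardly suffer, but basophils could be greatly overstated and B cells would look falsely positive. Neither ordinary Fc block nor background subtraction prevents this.

1. Put fresh, washed leukocytes on ice in buffer containing azide, and add Human TruStain FcX.
2. Incubate with 2B6 N297Q at 10 µg/mL for about 15 minutes.
3. Leave it in, add your panel and saturating IV.3-PE, and wash cold about 20 minutes later.
4. Stain the standards that day at the same IV.3 concentration, confirming that cells and beads both plateau.
5. Read samples and fluorescence-minus-one controls off a log-log calibration, then subtract.

Label the table as antibody-binding sites, since one antibody can bridge two receptors.

Experience elsewhere is mixed, so run an additional unblocked tube. With 2B6, B cells should approach background and monocytes should hold steady. Increase it if B cells stay bright. Also confirm that your Fc block leaves detection intact.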